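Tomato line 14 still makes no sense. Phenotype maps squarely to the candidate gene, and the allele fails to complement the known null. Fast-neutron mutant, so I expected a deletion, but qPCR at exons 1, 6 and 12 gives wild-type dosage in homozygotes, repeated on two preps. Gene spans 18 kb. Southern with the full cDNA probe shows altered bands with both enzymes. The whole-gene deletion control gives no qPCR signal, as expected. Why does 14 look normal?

Your qPCR only shows that three short stretches are present at normal dosage. It says nothing about their arrangement or the rest of the 18 kb, and altered bands with two enzymes strongly suggest a structural change. There are three main candidates:

- A deletion between your amplicons is my first bet, since there is room to lose several kilobases. Expect missing exons or a shortened product across the gap.
- An inversion or translocation breaking within the gene is also common with fast neutrons. All exons would amplify, but PCR across the break would fail.
- An insertion would give a larger product, or none if it is very big.

I'd tile the gene and promoter with overlapping 2 to 3 kb PCRs in homozygous 14 and its parent, starting where the Southern fragments changed. If tiles drop out, pair the nearest working primers on either side. A short product indicates a deletion, and Sanger sequencing gives you the junction. RT-PCR from exons 1 to 6 and 6 to 12 can narrow the search and show what happens to the transcript.

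If nothing bridges the gap, use inverse PCR from the intact side, or sequence the genome at about 20-fold coverage and inspect split reads at the locus. Long reads are better if the break lies in repeats. Once you have the junction, a three-primer PCR will genotype your segregating plants.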